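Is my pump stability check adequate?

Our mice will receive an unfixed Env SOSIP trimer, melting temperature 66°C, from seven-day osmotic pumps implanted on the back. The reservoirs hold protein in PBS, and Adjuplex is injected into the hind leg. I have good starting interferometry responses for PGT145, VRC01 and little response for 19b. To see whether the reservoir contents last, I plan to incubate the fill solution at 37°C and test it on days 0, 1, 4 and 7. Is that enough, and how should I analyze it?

Yes, that schedule is suitable. Trouble arises when unfixed trimer sits mixed with a carbomer-lecithin adjuvant such as Adjuplex at body temperature. Apex and CD4-binding-site signals can then disappear together within three days, even for a thermostable protein, and you would need several samples on the first day. Your reservoir holds protein in PBS and the adjuvant goes elsewhere, so an ordinary buffer time course answers your question.

1. Prepare the fill solution at the concentration you will implant. Put duplicate aliquots for each time point in sealed tubes at 37°C.

2. Run a dilution series of untreated protein and choose a concentration within the linear range for each antibody. Keep that dilution, the sensor loading and the read time constant throughout.

3. On days 0, 1, 4 and 7, measure PGT145 for the quaternary apex, VRC01 for the CD4-binding site on both monomer and trimer, and 19b for open forms. Subtract a buffer reference.

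4. For PGT145 and VRC01 separately, calculate retention as 100 × response at time t / untreated starting response. Do not divide one antibody by the other, since that hides any shared loss. Report the 19b response directly, because it starts near background.

5. Run a native gel at each time point and check that the trimer band persists. A low 19b signal cannot establish integrity by itself.

6. Compare day-seven retention with the minimum your experiment needs. If it passes and the band is intact, fill the pumps as planned.

Expect most binding to remain, around 90% after a week. That guide rests on only a few trimers, so use your own measurement for the decision. Nothing in this setup calls for hourly sampling or cross-linking, and adding Adjuplex to the test tubes would model a mixture your reservoirs never contain.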